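# Silencing a circular RNA with a tethered protein

## Which proteins can repress an RNA with no cap or tail?

Deadenylation and decapping factors look useless against a circle, but rejecting them discards strong repressors. In cultured human cells, CNOT7 or DCP1A fused to MS2 coat protein (MCP) cuts luciferase output from a synthetic circle bearing MS2 hairpins by over 90%.

The established circle-decay factor YTHDF2 remains reasonable for partial repression of plasmid-derived circles, where it removes about 40% of output. Results can change between formats, so these numbers do not rank the proteins. Do not assume subunits are interchangeable: on plasmid-derived circles in HeLa cells, expect repression from tethered DCP1A but not from the decapping enzyme DCP2.

## How does the repression work?

It needs no linear precursor made in the cell, and at least part of CNOT7's effect is independent of its own catalysis. Inactive CNOT7 (D40A) still represses, so do not use it as a negative control.

The proteins might recruit other decay or translational repression machinery, but this has not been shown. Recruited nucleases might instead attack nicked circles or leftover linear RNA, in which case very pure circles could respond less. DCP1A lowers plasmid-derived circle levels, but claim degradation of a synthetic circle only if junction-spanning RT-qPCR shows a fall.

## How do I set it up?

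This procedure is workable, though not proven better than others.

1. Transcribe a firefly luciferase RNA with six MS2 hairpins and a hairpin-free Renilla reference, both using the encephalomyocarditis virus internal ribosome entry site (IRES). Circularize them with permuted group I introns.
2. Heat 20 µg of each RNA in 86 µl water at 65 °C for 3 minutes and chill. Digest with 20 U RNase R for 15 minutes at 37 °C, add 10 U for another 15 minutes, and purify.
3. Make each MCP fusion as capped, tailed mRNA containing 5-methylcytidine and pseudouridine.
4. Seed 20,000 HeLa or HEK293T cells per well in a 96-well plate. After 24 hours, transfect effector, target and reference at 6:1:1, totaling 100 ng.
5. Read 48 hours later. Remaining output is the firefly/Renilla ratio divided by the mean ratio with Flag-MCP.

## Which effector should I use for my circle?

Strong repression is not established with other IRESs, with other payloads, or in primary cells, so choose by measured activity.

Compare CNOT7, DCP1A, YTHDF2 and Flag fusions on your own circle, with and without hairpins. If raw hairpin-free output also falls, lower the dose and check toxicity. If nothing represses, check fusion expression and hairpin placement. Otherwise, use the strongest hairpin-dependent repressor. If you cannot run the comparison, start with CNOT7-MCP or DCP1A-MCP.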